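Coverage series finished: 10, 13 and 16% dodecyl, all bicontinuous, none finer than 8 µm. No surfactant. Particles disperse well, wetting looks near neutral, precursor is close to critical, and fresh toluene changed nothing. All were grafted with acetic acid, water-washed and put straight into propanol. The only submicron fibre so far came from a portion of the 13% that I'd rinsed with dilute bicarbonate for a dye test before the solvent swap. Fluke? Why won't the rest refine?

Probably not a fluke. Silica grafted with acetic acid can still be near pH 3 after three water washes, and the bicarbonate most likely neutralised it. The last aqueous pH sets how ionised the remaining silanols are even after the propanol swap, and raising it to 7 or 8 can take domains from your size to submicron, though the mechanism isn't settled. Good dispersion and a near-neutral contact angle can miss this, and a shared workup would explain why coverage made no difference.

To confirm it in your system, split the 13% batch and compare these at the same measured solids content:

- Keep one portion on the usual workup as the control.
- Rinse one with bicarbonate exactly as before, without dye. If you didn't record the strength, start at 5 to 10 mM, then wash once or twice with water before the propanol swap.
- Give one the same number of extra washes with water alone.
- If the successful portion actually met the dye, repeat that treatment too.

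If only bicarbonate works, it's the acid and charge state. If water works as well, you were probably removing residual acid or free silane, and longer washing is enough. If the dye is needed, it's probably acting as a surface modifier, much as a surfactant would. Should nothing reproduce it, dry down any of the successful stock you have left, since it may simply have been more concentrated.

Assuming bicarbonate wins, bring washed aqueous portions to a measured pH of 7 and 8 with 0.1 M NaOH, adding a little propanol if they won't wet, then centrifuge and redisperse in propanol twice. The best pH depends on coverage, so try both values on each batch, starting with 13% at pH 8 and 16% at pH 7. Keep the exposure short and stay below pH 9 to protect the graft. Wash out excess salt, which can flocculate the silica in propanol. Measure pores from centre to edge, since a fine rim can hide a coarse core. If refinement is only partial, raise the loading next.

Record the pH and conductivity just before the swap for each batch, as those will make a useful workup specification.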